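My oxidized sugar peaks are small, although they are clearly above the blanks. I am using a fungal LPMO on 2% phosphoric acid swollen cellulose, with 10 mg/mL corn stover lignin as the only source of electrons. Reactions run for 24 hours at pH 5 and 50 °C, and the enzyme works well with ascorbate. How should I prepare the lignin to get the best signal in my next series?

Most people would first steep it in the cellulose suspension to draw out the phenolics thought to shuttle electrons. That can backfire: a day of warm steeping can give less product even if you keep all the liquid. Soaking and then washing the solid may leave barely any activity.

Instead, bring dry lignin, cellulose, buffer and LPMO together at the start, with the same minimal delay for every tube. This advice rests on thin evidence and does not hold in every lab, so verify it using replicate steeped and unsteeped reactions, both timed from enzyme addition.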